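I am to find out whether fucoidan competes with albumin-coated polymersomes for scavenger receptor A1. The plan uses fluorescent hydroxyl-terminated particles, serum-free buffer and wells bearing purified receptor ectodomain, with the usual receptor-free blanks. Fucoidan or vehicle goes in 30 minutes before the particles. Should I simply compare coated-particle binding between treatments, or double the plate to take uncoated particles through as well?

I would be reading an interaction from the signal that one competitor removes. That goes wrong if the competitor also drives another process feeding the same signal. Fucoidan has such a record: at saturation it makes serum-free RAW 264.7 macrophages take up more bare polymersomes, which can obscure blockade of coated ones. In that assay I would need the bare response for comparison.

But whatever its unknown mechanism, increased cellular uptake requires cells. My wells contain immobilised protein, so nothing can internalise a particle, and the blanks already account for sticking to the plate. There is no uptake enhancement for extra wells to measure.

I'll take the simpler design, subtract each treatment's matching blank, and report coated-particle binding with fucoidan as a fraction of binding with vehicle.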